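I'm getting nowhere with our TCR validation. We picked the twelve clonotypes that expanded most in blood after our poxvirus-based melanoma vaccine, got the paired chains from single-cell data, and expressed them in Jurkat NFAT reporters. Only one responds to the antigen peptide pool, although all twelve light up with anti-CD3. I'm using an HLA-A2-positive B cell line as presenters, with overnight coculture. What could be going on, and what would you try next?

Most likely, many of the eleven recognize the poxvirus, since vector responses often dominate blood expansion. Your one responder shows the assay can work, while anti-CD3 says nothing about specificity.

Next is HLA mismatch. Sharing A2 leaves the donor's other class I and class II alleles potentially uncovered, which autologous B cells would fix. Third is sensitivity: Jurkats lack CD8, so add CD8 alpha and beta if you haven't. Use a TCR-knockout line and confirm surface expression, since endogenous TCR can mispair and can also explain the anti-CD3 signal. Finally, long peptides can present poorly on class I, so try predicted 9- and 10-mers.

First check each clone's CD4 or CD8 identity in your single-cell data. Then test all twelve against autologous presenters that are untreated, peptide-pulsed (1 to 10 µg/mL), infected with empty vector, or infected with vaccine. Start around MOI 5 overnight, then coculture 1:1, about six hours for luciferase or overnight for GFP. Responding to both viruses indicates vector specificity, peptide rescue points to HLA mismatch, and a vaccine-only response suggests an epitope your pool misses.

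If they're mostly vector-specific or stay silent, select by specificity instead. Stimulate post-vaccine PBMCs with the antigen pool for 24 hours, sort CD137-positive cells, and take paired TCRs from those that also expanded in blood.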